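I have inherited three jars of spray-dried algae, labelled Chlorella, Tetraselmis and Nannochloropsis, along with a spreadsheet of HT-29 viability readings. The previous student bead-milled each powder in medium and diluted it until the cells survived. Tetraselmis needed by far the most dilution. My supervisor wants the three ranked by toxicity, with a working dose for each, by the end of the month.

I must wash each powder before breaking its cells. Dried-on residues, possibly culture salts, can cause much of the apparent toxicity, and once dissolved in lysate they won't spin or filter out. Tolerated doses could rise slightly or by orders of magnitude, so that ranking may vanish.

I'll gently suspend each at 10% w/v in isotonic medium, pellet slowly, repeat, then homogenise and titrate beside unwashed extract. Since the culprit is unproven, I'll test the saved washes for toxicity and for leaked protein and pigment.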